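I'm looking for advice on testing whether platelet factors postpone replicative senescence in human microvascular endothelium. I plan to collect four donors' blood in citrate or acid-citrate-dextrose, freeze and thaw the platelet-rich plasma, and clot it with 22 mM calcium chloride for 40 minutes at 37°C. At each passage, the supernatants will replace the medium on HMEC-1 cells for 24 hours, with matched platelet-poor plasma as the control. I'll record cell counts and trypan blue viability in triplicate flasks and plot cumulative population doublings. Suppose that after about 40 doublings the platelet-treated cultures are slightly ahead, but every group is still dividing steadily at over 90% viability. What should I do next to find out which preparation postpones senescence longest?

Let's follow the platelet factors through to the final number. Freezing and thawing releases them, clotting leaves some behind in the fibrin, and the rest reach the cells along with plasma, citrate and added calcium. Citrate and calcium could alter growth or attachment, and an immortalized line might respond in its own way. But matched platelet-poor plasma shares those additions, and steady growth at over 90% viability argues against a large toxic effect.

Next we turn cell counts into cumulative doublings. That curve tells us about replicative lifespan only if it eventually plateaus, and here the cells themselves are the obstacle. HMEC-1 was immortalized with SV40 large T antigen, which disables the p53 and Rb pathways that enforce senescence. The controls therefore have no normal arrest for platelet factors to postpone. The slight lead at 40 doublings reflects faster growth or better survival and replating, and further passaging should simply extend the rising curves.

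So we can't rank the preparations by continuing these flasks, or by adding senescence stains to them. We should restart with early-passage primary human dermal microvascular endothelial cells, ideally from several donors, keeping the matched plasma controls and adding ordinary medium alone. We then passage each group until it stops, defined beforehand as, say, less than one doubling in two weeks, and confirm arrest by low EdU incorporation, senescence-associated beta-galactosidase and p16 or p21. The best preparation is the one that adds the most cumulative doublings before arrest over its own control, since extra days alone could just mean slower growth.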